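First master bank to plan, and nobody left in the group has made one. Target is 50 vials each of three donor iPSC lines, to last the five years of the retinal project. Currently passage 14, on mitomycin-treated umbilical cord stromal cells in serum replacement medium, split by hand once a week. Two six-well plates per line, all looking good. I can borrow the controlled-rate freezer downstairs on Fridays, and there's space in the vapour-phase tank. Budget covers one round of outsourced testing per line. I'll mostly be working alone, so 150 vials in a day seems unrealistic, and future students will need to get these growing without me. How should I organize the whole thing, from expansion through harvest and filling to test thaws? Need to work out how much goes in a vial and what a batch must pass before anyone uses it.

Bank one line per Friday, after a pilot, since healthy feeder cultures can still thaw poorly.

1. Per line, freeze three pilot vials as clumps (roughly 50 to 100) and three as Accutase single cells, starting at half a well each. On mesenchymal feeders, single cells can yield more colonies, and added bFGF can suppress recovery. This is uncertain for cord feeders or with Y-27632, so adapt the pilot wells to no bFGF for several passages, thaw with and without it, and count undifferentiated colonies. Adjust the best method until one vial gives a passageable well in 7 to 10 days.
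2. Check mycoplasma, then expand to six plates per line on one feeder lot, keeping backup cultures until release.
3. Remove differentiation and harvest a day before the usual split. Use Accutase and strain if single cells won. For clumps, collagenase IV (1 mg/mL) is quicker than cutting, but pilot it first. Pool each line, leaving feeder sheets behind.
4. Fill prelabelled vials with 1 mL in cold CryoStor CS10, or the cheaper 90% serum replacement with 10% DMSO. Remix often because cells settle, and start freezing within 20 minutes.
5. Cool at 1°C/minute to −80°C, then transfer straight to vapour phase.
6. A week later, thaw first, middle and last vials onto feeders in your chosen medium, with 10 µM Y-27632 overnight.

Release requires recovery of all three, negative sterility and mycoplasma tests, donor-matched STRs, normal karyotype (single-cell handling can select abnormal clones) and over 80% OCT4/TRA-1-60 positivity, excluding feeders. Outsource testing on thawed cells, ideally including 20q11.21 copy number, after feeder-free passages to remove the cord donor's DNA. Check retinal differentiation in-house.

Store some vials elsewhere, make working banks, and have a colleague thaw one using only your illustrated protocol.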